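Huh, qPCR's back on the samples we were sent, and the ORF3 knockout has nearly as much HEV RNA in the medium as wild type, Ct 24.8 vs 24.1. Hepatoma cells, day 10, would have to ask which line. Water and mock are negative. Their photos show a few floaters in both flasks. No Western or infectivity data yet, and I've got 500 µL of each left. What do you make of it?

Ask which line first. The gap is only about 1.6-fold, and losing ORF3 usually cuts release sharply, but PLC/PRF/5 cells can release the knockout at near wild-type RNA levels, still quasi-enveloped. In that line your result could well be real, though it may not hold for every strain.

qPCR also counts genomes that were never secreted, so I'd consider these in order, especially if it's Huh7 or HepG2:

1. Leftover input could dominate both samples, especially after transfection, and mock wouldn't reveal that. Ask about medium changes, early time points and a replication-dead control.

2. Dying cells could be leaking RNA and intracellular particles. A few floaters neither establish nor exclude this, so ask for LDH on fresh medium.

3. The knockout could be mixed up, contaminated or reverted. Sequence across the mutation.

I'd first clarify 150 µL of each and split it into untreated, nuclease, and detergent plus nuclease portions. Include no-RT reactions for plasmid DNA and a free RNA control for digestion. Signal lost with nuclease alone is unpackaged, signal lost only with detergent is membrane-protected, and what survives both is probably encapsidated.

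If plenty survives, run 200 µL on an iodixanol gradient. Wild type should peak around 1.10 to 1.17 g/mL, depending on the line, whereas naked capsids from damaged cells run denser. A matching light knockout peak with the mutation confirmed would support enveloped release without ORF3. Keep the rest at minus 80°C for infectivity, and skip the ORF2 Western on medium, since free ORF2 is secreted independently of ORF3.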